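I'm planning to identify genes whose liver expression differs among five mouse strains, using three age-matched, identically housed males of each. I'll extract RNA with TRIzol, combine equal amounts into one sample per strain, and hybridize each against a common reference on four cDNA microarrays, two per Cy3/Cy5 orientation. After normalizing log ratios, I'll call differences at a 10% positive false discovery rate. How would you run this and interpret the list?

Your four arrays per strain all measure the same tube of RNA, so their scatter captures labelling and hybridization error but no variation between mice. Pooling three animals cuts that biological variance to roughly a third, while leaving you no way to estimate it. This matters in liver, where feeding, time of day, social rank and inflammation can shift transcripts severalfold even in matched inbred males. One mouse with tenfold induction raises its pool fourfold, and all four arrays will agree. The 10% false discovery rate would therefore apply to differences among these five pools, and the rate for strain differences could be considerably higher.

I would keep the RNAs separate and hybridize each mouse against the reference in both dye orientations. That takes 30 arrays instead of 20, or 15 with one per mouse in a fixed orientation. Collect livers at the same time of day, and test strain against between-mouse variation using moderated statistics. If you must pool as planned, treat the list as candidates requiring confirmation in new, individually measured mice.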